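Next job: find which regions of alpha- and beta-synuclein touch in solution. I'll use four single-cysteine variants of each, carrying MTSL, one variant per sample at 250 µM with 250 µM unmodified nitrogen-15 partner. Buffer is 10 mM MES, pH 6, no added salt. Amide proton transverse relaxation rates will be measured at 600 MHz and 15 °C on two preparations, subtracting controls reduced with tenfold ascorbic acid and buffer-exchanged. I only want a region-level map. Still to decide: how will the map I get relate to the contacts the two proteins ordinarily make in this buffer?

Each labelled chain carries a cysteine substitution and a somewhat hydrophobic nitroxide side chain, so could the probe reshape what it reports? To redraw a regional map, it would have to disrupt a fold or create a contact rivalling the native ones. Both synucleins are disordered, with no packed core to disturb. At this low ionic strength, their contacts are largely governed by charge spread over tens of residues, and one small neutral label changes that little. Any local stickiness might alter the size of an individual peak, but is unlikely to move whole regions. The observed partner is unmodified, and the four label positions provide a cross-check on one another.

The map should therefore represent the ordinary transient contacts in this buffer at region level. Rates raised above the reduced control identify stretches that approach the labelled site, within roughly 20–25 Å. The steep distance dependence emphasises brief close encounters, so plot the excess rates by label position and partner region, and read them as contact preferences within an ensemble. Proceed as planned.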